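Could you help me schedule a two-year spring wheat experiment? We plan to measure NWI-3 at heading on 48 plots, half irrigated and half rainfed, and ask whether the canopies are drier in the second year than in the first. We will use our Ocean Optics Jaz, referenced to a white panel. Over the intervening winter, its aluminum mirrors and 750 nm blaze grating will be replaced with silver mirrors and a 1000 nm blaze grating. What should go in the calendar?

Your refit falls exactly between the years you want to compare. Those two Jaz configurations give correlated but offset NWI-3 in wheat, so the refit could look like a change in crop water. Don't rely on the panel to prevent that. The offset has only been mentioned in passing, with no size or direction to borrow.

Book an overlap while the old optics still exist. Both setups must work at once, so ask for the new optics as a separate unit, which you will then use in year two.

Read irrigated and rainfed plots with both simultaneously, using each year's panel, height, field of view and processing. Compute (R970 − R880)/(R970 + R880), then examine new minus old for each plot.

Differences negligible beside the year effect you care about allow pooling. For a systematic difference that matters, start by subtracting the mean, or a fitted line if it depends on the index. Test that on fresh plots, ideally another day, and carry the leftover error forward. Keep the old unit to recheck next season.

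If you get no overlap, or large erratic differences, compare treatments within each year and report the year difference as confounded.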